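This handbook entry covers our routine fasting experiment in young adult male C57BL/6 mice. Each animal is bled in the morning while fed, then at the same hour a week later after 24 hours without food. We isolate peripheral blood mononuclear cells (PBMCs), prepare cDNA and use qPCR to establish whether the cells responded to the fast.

Fasting expression changes arise as falling insulin represses SREBP-1 and released fatty acids activate PPARα.

1. Measure Srebf1, Insig1 and Scd1, because SREBP-1 repression shows in mouse PBMCs.
2. Normalize to reference genes and expect fasted-to-fed ratios below one. Judge the group, since individuals vary.
3. Do not require PPARα targets to rise as in human PBMCs. In mice, Cpt1a and Slc25a20 show no clear increase, and Plin2 falls.
4. Confirm these directions in pilot animals with verified ketosis, because evidence is limited and laboratories report mixed results.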